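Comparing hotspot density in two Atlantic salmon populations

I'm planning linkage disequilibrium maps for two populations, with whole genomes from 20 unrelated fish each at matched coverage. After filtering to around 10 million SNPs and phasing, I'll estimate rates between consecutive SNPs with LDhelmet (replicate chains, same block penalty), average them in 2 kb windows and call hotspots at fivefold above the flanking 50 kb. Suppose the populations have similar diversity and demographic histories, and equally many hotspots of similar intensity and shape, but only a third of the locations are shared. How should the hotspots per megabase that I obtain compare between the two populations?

A salmon chromosome in meiosis is cut at sites chosen largely by PRDM9, and some breaks resolve as crossovers. Over many generations, these erode associations between neighbouring alleles. That record is fixed in the sequence before a fish is caught, so capture, storage and extraction do not change the state being measured. With similar diversity and demography, equally intense hotspots leave similarly legible records in both populations.

One concern is that recombination around a hotspot could extend beyond a 2 kb window, or straddle a boundary. One hotspot might then be counted twice, or be diluted below the fivefold threshold. This can alter absolute counts and apparent widths. To distort the comparison, however, it would have to happen more often in one population. The hotspots have similar shapes and intensities, and window boundaries are arbitrary with respect to both sets, so splitting and dilution should be nearly equal.

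Different locations could also place one population's hotspots in sequence with poorer SNP coverage. Ten million SNPs give roughly one per 250 bases, or about eight per window. Local gaps will hide some hotspots, but a sizeable bias would require one set to favour those gaps systematically, and nothing here suggests that.

The two populations should therefore give approximately equal hotspots per megabase. Sharing only a third of the locations changes where calls fall without changing their expected number. Adjacent qualifying windows should be merged and counts divided by callable length. Both densities may differ from the true value, but by a similar factor.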